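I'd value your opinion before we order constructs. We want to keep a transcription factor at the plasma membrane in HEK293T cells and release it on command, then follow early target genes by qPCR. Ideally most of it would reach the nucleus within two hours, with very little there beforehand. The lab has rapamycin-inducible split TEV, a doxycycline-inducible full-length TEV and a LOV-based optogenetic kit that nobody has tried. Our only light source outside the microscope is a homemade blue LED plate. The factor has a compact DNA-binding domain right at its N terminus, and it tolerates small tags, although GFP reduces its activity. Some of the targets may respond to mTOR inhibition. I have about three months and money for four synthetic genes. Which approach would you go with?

I'd use the split TEV, with the factor anchored through its C terminus. Doxycycline induction usually takes several hours to build up protease, which would blur your early responses, and commissioning an untried LOV system on a homemade plate could consume your three months.

The mTOR problem is manageable. Check whether your FRB carries the T2098L mutation, and introduce it by mutagenesis if necessary. You can then use the rapalog AP21967, starting at 250 to 500 nM, which inhibits mTOR far less. Check phospho-S6K at your working dose. With rapamycin itself, try 10 to 100 nM, but mTOR-sensitive targets will be hard to interpret.

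Build the fusion in the order factor, HA tag, short flexible linker, TEV site, linker and KRas membrane-targeting tail. This leaves the DNA-binding end untouched and only a small remnant after cutting. Use ENLYFQG, keeping the final glycine, and make the following linker about ten residues long, since a crowded site can stay mostly uncut in cells even overnight. I'd order that construct, an uncleavable version, and one with a tail-anchored plasma membrane transmembrane segment, in case the factor's nuclear localization signal overcomes the lipid anchor. Keep the fourth gene for a redesign, such as a membrane-targeted protease to speed cleavage. Make the soluble, already cleaved form by PCR as your positive control.

The main uncertainty is whether split TEV can release most of the factor in two hours without leaking beforehand, so test that in the first month. Titrate protease plasmid over a tenfold range, keep the factor's expression low, and follow cleavage by blot and nuclear entry by HA staining at 0, 30, 60, 120 and 240 minutes. Leak accumulates, so assay within a day of transfection, or put the substrate under doxycycline control and induce it shortly beforehand.

For qPCR, compare against drug-treated cells carrying the uncleavable version, and use intronic primers on DNase-treated RNA to catch early transcription. If release is still too slow by week six, I'd switch to an ERT2 fusion with 4-hydroxytamoxifen, provided cytoplasmic retention is acceptable and the factor tolerates the bulky domain.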